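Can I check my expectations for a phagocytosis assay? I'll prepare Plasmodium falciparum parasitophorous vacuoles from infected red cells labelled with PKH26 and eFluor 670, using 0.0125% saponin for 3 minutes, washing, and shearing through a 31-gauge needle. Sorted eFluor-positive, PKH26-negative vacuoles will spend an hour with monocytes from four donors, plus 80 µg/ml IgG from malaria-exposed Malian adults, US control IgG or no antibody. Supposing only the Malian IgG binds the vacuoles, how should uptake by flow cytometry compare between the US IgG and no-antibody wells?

I'll start with what the control IgG can do if it doesn't bind the vacuoles. At 80 µg/ml it is roughly 0.5 µM. That is well above the roughly nanomolar to ten-nanomolar dissociation constant of FcγRI, so it will occupy much of that receptor, while occupying the micromolar-affinity FcγRIIa only partly. But phagocytosis requires receptors to be clustered by antibody on a surface, and soluble monomers don't do that. Blocking FcγRI should also take little away, since the vacuoles in the no-antibody wells have no IgG coat to engage it. Heavily aggregated IgG could stimulate monocytes, but I wouldn't expect enough in a properly stored preparation to matter.

Next I wonder whether saponin and shearing make the vacuoles more readily eaten, by exposing phosphatidylserine or parasite material. They may, and scavenger receptors could then give appreciable uptake or surface sticking. Residual detergent should be negligible, because two ordinary washes would dilute 0.0125% roughly a hundredfold or more, even before sorting. Any damage is shared by all wells, so it shifts the background without separating the two controls. It limits extrapolation to naturally released vacuoles, but it doesn't alter this comparison.

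Could that background saturate the readout? With many vacuoles per monocyte, an hour might make most cells positive and compress the Malian effect. Nothing given suggests so high a background, and even then the two controls would match. Fluorescence per positive cell would help show any remaining difference.

I expect uptake with US IgG to be about the same as with no antibody, measured as the percentage of eFluor 670-positive monocytes within each donor. Both should show a baseline that is probably low but need not be zero and may vary among the four donors. The Malian IgG should raise uptake above both.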